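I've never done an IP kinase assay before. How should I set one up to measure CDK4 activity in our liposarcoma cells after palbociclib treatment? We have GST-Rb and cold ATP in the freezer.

I'd immunoprecipitate CDK4, add GST-Rb and cold ATP, and blot for phospho-Rb. However, palbociclib washes out during the IP, so treated samples can look fully active or even more active. To show inhibition in cells, also blot lysates for phospho-Rb and total Rb, and choose your dose from that blot.

- Treat with vehicle or 0.5 µM palbociclib for 24 hours.
- Lyse on ice in 50 mM HEPES pH 7.5, 150 mM NaCl and 0.1% Tween-20 with protease and phosphatase inhibitors. Sonicate briefly and clarify. Avoid RIPA, which disrupts the complexes.
- Rotate 500 µg protein with 2 µg IP-validated CDK4 antibody and 20 µL protein A/G beads for three hours at 4°C.
- Wash three times in lysis buffer and twice in kinase buffer (50 mM HEPES pH 7.5, 10 mM MgCl2, 1 mM DTT).
- Add 30 µL kinase buffer containing 1 µg GST-Rb and 200 µM ATP. Shake for 30 minutes at 30°C, then boil in sample buffer.
- Blot for phospho-Ser780 (check your fragment includes it), GST and CDK4.

Pilot this on untreated cells, including IgG and no-ATP controls, plus a reaction containing 1 µM palbociclib, which should suppress genuine CDK4 activity. If the signal is weak, precipitate cyclin D1 or D3 instead, since some CDK4 antibodies recover little active kinase. After palbociclib, activity can persist in cyclin IPs while falling in p21 IPs, apparently because the active kinase is left p21-free. This may differ in your cells at 24 hours, so if they express p21, compare both from one lysate. GST-Rb fragments can run near heavy chain, so use different species for IP and blotting.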